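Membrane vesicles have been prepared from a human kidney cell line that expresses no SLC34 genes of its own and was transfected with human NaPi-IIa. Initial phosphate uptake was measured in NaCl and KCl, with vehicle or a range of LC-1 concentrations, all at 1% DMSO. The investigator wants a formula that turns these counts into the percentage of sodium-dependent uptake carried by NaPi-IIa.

Transporters work in parallel, so their initial rates add. Subtracting KCl uptake from NaCl uptake removes binding and sodium-independent entry. With vehicle, this leaves V = A + B + R, where A is NaPi-IIa, B is NaPi-IIb/c, and R is other sodium-dependent transport.

Saturating LC-1 silences all three SLC34 transporters, so the same subtraction gives P = R. It follows that V − P = A + B.

In vesicles from human kidney tissue, B is roughly 20–40% of V, and isolating A requires a selective inhibitor such as BAY-767. These vesicles, however, come from cells whose only SLC34 transporter is NaPi-IIa. Thus B = 0, and the ordinary calculation holds:

NaPi-IIa share = 100 × (V − P)/V.

No second inhibitor is needed. Take P from the plateau of the concentration series, and check that LC-1 leaves KCl uptake unchanged. If inhibition is still increasing at 100 µM, the solubility limit, then P retains some of A and the result is a lower bound.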